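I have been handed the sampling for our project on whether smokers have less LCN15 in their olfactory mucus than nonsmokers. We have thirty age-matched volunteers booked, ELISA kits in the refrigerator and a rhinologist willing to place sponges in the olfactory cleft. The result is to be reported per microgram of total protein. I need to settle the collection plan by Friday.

These ratios come from whatever mixture gets collected, so respiratory protein swells my denominator. Even a perfectly placed sponge probably absorbs mostly respiratory mucus. I'll use head-down lavage, which should give roughly tenfold more LCN15 per unit protein despite being dilute.

Each volunteer will kneel, forehead on the floor, receive 1 mL of 37°C saline in one nostril, wait one minute, then stand and drain into a tube. The evidence is thin, so I'll confirm that LCN15 divided by total protein far exceeds that ratio in their respiratory mucus.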